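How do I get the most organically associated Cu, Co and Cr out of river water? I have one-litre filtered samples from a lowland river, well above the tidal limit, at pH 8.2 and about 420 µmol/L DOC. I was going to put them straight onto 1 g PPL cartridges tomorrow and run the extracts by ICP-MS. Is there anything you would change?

Yes, take the filtrate down to a measured pH of 2 with trace-metal-grade HCl before loading. At 8.2, most ligands are charged and wash through, metals included. Acid does split some complexes, but roughly quadrupled retention of organic matter outweighs that loss. Expect around double the Cu, four times the Co and tens of times the Cr. Rivers may differ, so confirm this with replicates and blanks at both pH values. Call the result metal extractable by PPL at pH 2. If you later sample the estuary, expect the Cu advantage to vanish by a salinity of about 17.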